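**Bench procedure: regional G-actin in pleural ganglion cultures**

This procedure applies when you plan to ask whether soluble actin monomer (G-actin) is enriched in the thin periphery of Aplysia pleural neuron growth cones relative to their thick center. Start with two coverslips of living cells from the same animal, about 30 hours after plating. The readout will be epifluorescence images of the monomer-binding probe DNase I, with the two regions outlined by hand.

1. Inject fixable 10 kD fluorescent dextran, because raw staining mostly reflects thickness.
2. To preserve total staining, fix one coverslip for 20 minutes in 4% formalin in artificial seawater with 400 mM sucrose, then permeabilize.
3. To release soluble monomer, extract the other alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 10 mM KCl, 100 mM NaCl, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000 and 10 µM Taxol, with about 20% sucrose, 10 µM phalloidin and 10 mg/mL BAPTA. Wash once in PIPES-based buffer, then fix in it with 4% formalin for 20 minutes.
4. For comparable signals, stain both with 5 µg/mL fluorescent DNase I, image identically and subtract background.
5. Divide each region's mean extracted staining by its mean fixed-first staining, since dextran cannot reveal this residual. Cultured Aplysia cones lose most peripheral staining and retain more centrally, so the residual does not explain their peripheral enrichment.
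6. With small or equal fractions, use the fixed-first DNase I/dextran ratio unchanged. Otherwise, report them too. Because the residual's source is unsettled, test longer extraction and overlap with a detergent-resistant mitochondrial marker before correcting.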